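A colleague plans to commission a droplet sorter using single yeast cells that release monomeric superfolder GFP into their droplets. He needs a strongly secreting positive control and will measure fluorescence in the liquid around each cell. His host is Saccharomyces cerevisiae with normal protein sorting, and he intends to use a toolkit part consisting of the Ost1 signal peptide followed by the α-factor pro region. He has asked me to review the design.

What catches my eye is the pro region sitting behind Ost1. With this GFP in ordinary S. cerevisiae, it reduces secretion, so his control droplets would be dimmer than necessary. Its main benefit behind the α-factor signal peptide is ER entry, which Ost1 already provides. My own view is that Ost1 manages this by starting transport while the chain is still being made.

He should build a direct Ost1 fusion. As labs do not all find the same order of merit, he should run it against the toolkit hybrid and the complete α-factor leader, using a few copy-matched clones apiece. Blots of supernatant and pellet will show how much gets out and whether it is the right size.

If the best strain is still weak and its vacuoles glow, he should remove domain 1 of Vps10, the receptor that diverts GFP there. A direct fusion gains two- to threefold.

My recommendation is to commission the sorter with Ost1 alone, unless his blots show more correctly processed GFP from another leader.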